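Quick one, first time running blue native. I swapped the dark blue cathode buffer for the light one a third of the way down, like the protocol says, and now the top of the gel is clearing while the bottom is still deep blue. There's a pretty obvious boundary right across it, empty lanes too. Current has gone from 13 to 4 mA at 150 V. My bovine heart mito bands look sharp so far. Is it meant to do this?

Yes, that's exactly what it should do. The dark cathode buffer loaded the gel with Coomassie G-250, which keeps migrating towards the anode. The light buffer supplies only about a tenth as much dye, so the gel clears from the top down. The boundary crosses the empty lanes because the dye entered along the whole width of the gel.

The current is normal too. At constant voltage it falls as the more mobile ions leave the gel, and finishing at a few mA is typical. With sharp bands, there's nothing to fix.

Keep going until the leading dye front reaches the bottom, judging by that rather than the clearing boundary behind it. You can stay at 150 V, or go up to about 250 V if it's dragging and you're running in the cold. Bovine heart usually shows complexes I, V and III without further staining, with IV and II fainter below. If you used digitonin, expect supercomplexes above complex I as well.

While it finishes, get the next step ready. For total protein, fix and Coomassie stain to bring up the weaker bands. For activity assays or a western, keep the gel unfixed. Blot onto PVDF, since nitrocellulose holds on to the dye, and rinse the excess blue out with methanol before blocking. Mark the ladder positions in pencil before that rinse, as they can be hard to find afterwards.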